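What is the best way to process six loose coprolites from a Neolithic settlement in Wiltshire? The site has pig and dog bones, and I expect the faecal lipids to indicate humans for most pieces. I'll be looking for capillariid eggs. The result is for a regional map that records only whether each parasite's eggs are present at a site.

Ordinary microscopy will do. Disaggregate an interior portion of each piece, microsieve it, and identify any eggs by their size, shape and shell surface.

If you were claiming human infection, you would need host DNA, since loose British Neolithic coprolites with human lipids can carry abundant dog DNA. Your map records only presence at the site, which holds whether a person or a dog passed the eggs. Photograph and measure what you find, note the context, and mark the site as positive if you identify capillariid eggs.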